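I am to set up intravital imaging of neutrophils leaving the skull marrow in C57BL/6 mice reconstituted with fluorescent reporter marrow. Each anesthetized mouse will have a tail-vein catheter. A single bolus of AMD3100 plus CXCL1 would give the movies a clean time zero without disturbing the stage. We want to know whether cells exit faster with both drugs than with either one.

That clean time zero could cost me the mouse. Given together, these drugs rapidly kill chimeras like ours, even those with wild-type marrow, though not every lab's experience matches. Given in sequence, they cause no visible harm. My own hunch is that timing makes the difference, but route could matter too, so I won't simply push both through the catheter with a gap.

I'll place an intraperitoneal line before mounting the animal and use it for AMD3100 at 5 mg/kg. After 20 minutes of recording, I'll give CXCL1 at 40 µg/kg through the vein and call that time zero. The delay goes into the acquisition protocol, and controls get vehicle at the matching times.

Anesthesia can hide distress, so my first few mice will have continuous breathing and pulse monitoring, with approved stopping criteria. I'll run vehicle and each single drug beside the sequence, counting blood neutrophils beforehand and at 1, 2 and 3 hours. I'll book the full imaging series when the sequence gives stable animals and higher counts than either drug alone.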